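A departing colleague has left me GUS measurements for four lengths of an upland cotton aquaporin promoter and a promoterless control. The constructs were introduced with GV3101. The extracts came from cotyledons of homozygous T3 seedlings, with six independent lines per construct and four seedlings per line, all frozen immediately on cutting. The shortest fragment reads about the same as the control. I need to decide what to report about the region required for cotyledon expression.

I should analyze these measurements as they stand, with the ordinary comparison among lines. I will express activity as 4-MU per minute per milligram of protein, average the seedlings within each line, and subtract the promoterless mean. Lines are my replicates, because insertion position and copy number can shift expression.

The strain would matter if I were measuring transient expression a few days after inoculating the cotyledons. There, GV3101 can give roughly a tenth of the signal of LBA4404 and hide a weak fragment. I would then start with LBA4404, or use EHA105 with 0.01% Tween 20 if a wound response could confuse the answer.

These seedlings are T3, however. They inherited the reporter and were never inoculated, so neither delivery efficiency nor infection stress contributes to their readings. Remaking the lines with another strain would gain nothing.

If the shortest fragment stays at background across lines while the next is consistently active, I will report that the intervening region is needed for detectable cotyledon expression in this series.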